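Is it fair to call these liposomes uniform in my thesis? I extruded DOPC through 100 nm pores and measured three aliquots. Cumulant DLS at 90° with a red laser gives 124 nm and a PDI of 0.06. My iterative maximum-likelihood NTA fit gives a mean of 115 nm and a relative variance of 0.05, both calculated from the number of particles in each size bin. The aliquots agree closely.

Yes, the straightforward reading is right here.

A low NTA relative variance deserves suspicion when the distribution has first been converted to intensity using a thin-shell scattering factor. That operation can leave the value some 40% beneath the PDI, so a broad sample may slip under the usual 0.1 threshold. You took your moments from particle numbers, however, so no such narrowing has entered your calculation.

Go ahead with the ordinary comparison. Your relative variance, the variance divided by the squared mean, differs from the PDI by 0.01, comfortably inside the usual 0.05 or so. Both are below 0.1. Your NTA mean is lower by (124 − 115)/124, or about 7%, and anything from near equality to about 20% lower is unremarkable.

In the thesis, give the number-weighted NTA values and the intensity-weighted DLS values, each with its variation among aliquots. Describe the preparation as uniform by the customary criterion on both instruments. That wording is justified even though agreement cannot establish the exact true width.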